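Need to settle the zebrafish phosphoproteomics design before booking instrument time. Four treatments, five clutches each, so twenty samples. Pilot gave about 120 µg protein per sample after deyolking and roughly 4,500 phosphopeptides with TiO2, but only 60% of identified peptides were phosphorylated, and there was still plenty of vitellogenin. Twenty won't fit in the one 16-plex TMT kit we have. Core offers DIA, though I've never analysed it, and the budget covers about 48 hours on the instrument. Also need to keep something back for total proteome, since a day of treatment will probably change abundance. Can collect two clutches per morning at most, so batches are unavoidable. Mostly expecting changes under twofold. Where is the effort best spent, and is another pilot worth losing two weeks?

Put the effort into enrichment and use DIA. Skip the full pilot, but spend two days testing leftover lysate with Fe-NTA, or TiO2 with 1 M glycolic acid in 80% acetonitrile and 5% TFA, aiming above 85% specificity. Vitellogenin is heavily phosphorylated, so add cold deyolking washes with phosphatase inhibitors.

Split every clutch across all four treatments, freeze over three mornings, then process together. Reserve 10 µg per digest for total proteome.

Forty hour-long runs, including overhead, leave eight hours for pooled controls and reruns. Randomise within clutch, ask the core for library-free Spectronaut or DIA-NN processing, and analyse in limma, blocking by clutch and adjusting for protein abundance.

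If test replicate CVs exceed about 25%, four clutches in your 16-plex, fractionated, should resolve small changes better.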